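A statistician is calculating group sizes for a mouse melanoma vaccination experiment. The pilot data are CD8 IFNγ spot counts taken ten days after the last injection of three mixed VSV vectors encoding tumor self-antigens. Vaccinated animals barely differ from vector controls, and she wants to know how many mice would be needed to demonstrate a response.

Spot counts reflect only the responders present at harvest. Write the excess over matched vector controls as Δ(t). Self-antigen responses can grow while antiviral responses contract, so with divided doses Δ(10) may be near zero although Δ(30) is substantial.

For 80% power at two-sided 5% significance, each group needs roughly 16σ²/Δ(t)² mice, where σ is the between-mouse standard deviation. Inserting Δ(10) can therefore make a working antigen look hopeless. Repeat the pilot about 30 days after dosing and estimate both quantities there. No dependable growth factor is known, so early counts cannot be scaled up.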